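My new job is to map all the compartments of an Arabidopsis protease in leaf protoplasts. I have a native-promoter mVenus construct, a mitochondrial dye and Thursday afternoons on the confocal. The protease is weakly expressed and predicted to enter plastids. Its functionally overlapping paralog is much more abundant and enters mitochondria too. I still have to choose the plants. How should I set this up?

What catches my attention is the imbalance between two proteins sharing one task. With the dominant one around, the lesser one can seem absent from part of its range, even at high sensitivity. That is known from only one pair, and is unexplained, but it's enough to make me check. If I default to wild type, I could write down "plastids only" and overlook a mitochondrial role.

So I'll obtain a healthy paralog knockout, verify it, and transfect it in parallel with wild type using my existing construct. I'll also build a UBIQUITIN10 version for wild-type cells. At about 24 hours I'll take single sections, exposed for mitochondria and matched between genotypes. If mitochondria appear in both added conditions, I'll list them with those conditions stated, and measure my gene's transcript in the knockout to check for compensatory induction.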